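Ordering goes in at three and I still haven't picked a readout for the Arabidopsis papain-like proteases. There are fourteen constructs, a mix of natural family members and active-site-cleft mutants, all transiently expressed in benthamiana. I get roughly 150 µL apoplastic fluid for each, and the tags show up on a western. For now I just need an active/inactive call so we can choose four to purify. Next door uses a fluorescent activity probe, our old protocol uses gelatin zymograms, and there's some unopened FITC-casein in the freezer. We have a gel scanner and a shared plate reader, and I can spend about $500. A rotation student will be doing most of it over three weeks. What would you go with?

Go with the fluorescent activity probe, provided next door's targets papain-like proteases (MV201 or a fluorescent DCG-04, for example). It needs little sample and shows bands you can match to your western, which helps separate your enzymes from benthamiana's own. Before three, check that your scanner reads the dye and ask for an aliquot, since these probes can be hard to buy. Order E-64 and gels.

1. Spend week one piloting with a known active construct and empty-vector fluid. Aliquot the samples to avoid repeated thawing.
2. Label 20 µL of each fluid in 50 mM sodium acetate, pH 5.5 to 6, with 2 mM fresh DTT and 1 to 2 µM probe for three to four hours at room temperature in the dark.
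3. Pair each with an aliquot pretreated for 30 minutes with 50 µM E-64, and include empty vector on every gel.
4. Scan, then blot for the tag. Call a construct active if it gives an E-64-sensitive band absent from, or much stronger than, empty vector. Processing can remove tags, so sizes may differ.
5. Repeat, then choose your four.

Cleft mutants may cut protein yet bind the probe poorly, so check well-expressed negatives with your FITC-casein, with and without E-64, against empty vector. These probes are based on E-64, so such a mutant might resist the inhibitor too. Keep it as a candidate if it reproducibly cuts more than empty vector, and confirm after purification. FITC-casein is also your fallback if no probe is available. I'd skip zymograms, because enzymes that refold poorly look inactive.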